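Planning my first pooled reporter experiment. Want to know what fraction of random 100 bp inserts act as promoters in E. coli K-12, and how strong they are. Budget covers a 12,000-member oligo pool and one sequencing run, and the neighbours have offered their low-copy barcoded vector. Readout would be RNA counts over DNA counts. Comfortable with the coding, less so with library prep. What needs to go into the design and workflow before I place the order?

Settle how you'll link barcodes to inserts first. An already barcoded vector needs mapping reads spanning both, so with one run, I'd sequence that amplicon alongside the counts.

- Order about 11,500 random inserts and 500 controls, all 100 bp, with common primer arms and no internal cloning sites. Controls should include Anderson promoters, dead mutants and some of your random inserts with predicted −10 elements inactivated by point mutation.
- Confirm the vector has an upstream terminator and a transcribed, highly diverse barcode.
- Amplify for about 10 to 12 cycles and collect roughly 300,000 transformants, giving 25 barcodes per insert. Sanger sequence twenty.
- Harvest DNA and RNA from three mid-log cultures. Treat RNA with DNase, add UMIs during reverse transcription and include no-RT controls.
- Allow 10 to 20 million reads per sample, with PhiX for diversity.

Call promoters against the negative controls' distribution rather than empty vector, since inserts can shift background. The mutant pairs help reveal weak promoters your cutoff misses. Rehearse the prep on a few controls first.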